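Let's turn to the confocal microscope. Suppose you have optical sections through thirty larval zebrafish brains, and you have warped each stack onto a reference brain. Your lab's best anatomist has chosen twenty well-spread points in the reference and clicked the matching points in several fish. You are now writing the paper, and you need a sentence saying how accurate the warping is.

The standard answer is the distance between her warped clicks and the reference points, and its flaw is that it charges her mistakes to the computer. She may miss by several times as much as it does. Could she just click everything again? Well, if she always picks a plane too deep, she will agree with herself beautifully.

So give them both an exam for which you hold the key. Resample the reference at a typical tilt and your plane spacing. Distort it with warps from your real registrations, change the contrast, and keep every transform. The program registers it with its everyday settings. She marks it unregistered, choosing planes herself and seeing no answers.

Now score three distances. Her click, carried through the true mapping, against the reference point: that's her error. The true point, carried through the estimated mapping, against the same point carried through the true one: that's the program's. Her click, carried through the estimated mapping, against the reference point: that's both together.

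Publish all three beside your real distances, which you label as combined. Don't subtract her error from the real figure, because the difference is noisy and the conditions differ. And remember that a fish made from the reference flatters the program.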